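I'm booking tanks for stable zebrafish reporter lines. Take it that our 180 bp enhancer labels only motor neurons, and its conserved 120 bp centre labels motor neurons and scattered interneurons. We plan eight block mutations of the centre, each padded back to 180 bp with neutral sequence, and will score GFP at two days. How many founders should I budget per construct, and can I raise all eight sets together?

Before counting tanks, notice that all eight mutants share a background you haven't tested. You know about the centre with its ends missing, but will use it with its ends exchanged. Those arrangements differ in spacing and in the sequence at each join, and activity in one doesn't guarantee activity in the other. The interneuron expression adds to the doubt, since trimming evidently alters how this element is controlled.

Your padding amounts to substituting both flanks. In C. elegans, that can extinguish an enhancer whose bare core still works. The mechanism is unknown, and I can only suspect the same in fish. But if it happened, every mutant could be dark, and after months of rearing you might call all eight blocks essential.

A centre that works alone doesn't make its flanks replaceable, so schedule two rounds. First compare the intact enhancer, the bare centre and the padded, unmutated centre in injected embryos, with an independent transgenesis marker. Include two different padding sequences, and deletion and substitution of each flank separately. Count motor neurons and interneurons apart, treating these mosaic results as provisional.

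Then raise the eight sets together, with the mutations built into the shortest native fragment that stays specific to motor neurons. Aim for at least three independent transmitting founders each, and reserve equal space for the unmutated reference. If you still want the padded design, give its unmutated version stable lines of its own before committing any mutants to it.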